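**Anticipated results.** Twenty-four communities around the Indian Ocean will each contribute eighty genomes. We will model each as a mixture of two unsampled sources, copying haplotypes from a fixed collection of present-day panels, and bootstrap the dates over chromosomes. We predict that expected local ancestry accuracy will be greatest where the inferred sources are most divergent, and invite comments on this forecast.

**Colleague's comment.** The forecast concerns the distance between two things that the method never observes. When identification depends on likeness to third parties, what counts is whether those parties are more like one than the other. Your fixed collection needn't meet that condition for every community, so some highly divergent pairs will probably disappoint, and you might blame their history for a gap in your references.

I would predict little or no trend with source Fst, and a modest one with the donor contrast Rst, perhaps a correlation near 0.3, though the evidence is narrow. To obtain Rst, take each panel's Fst to the two reconstructed sources, divide their squared difference by their mean, and average over panels. Commit to dating the lowest-ranked fits by a second method, since such fits can give much younger dates even when their bootstrap intervals are tight.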